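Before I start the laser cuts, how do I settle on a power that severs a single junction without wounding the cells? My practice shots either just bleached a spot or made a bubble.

Run a power ladder on a spare sample, holding everything else fixed, and choose the lowest setting that reliably gives recoil. Your bleached spots and bubbles probably bracket the answer already. Start at the bleaching power and increase it in relative steps of about 10%, using a fresh junction several cells away each time. Once cuts appear, try ten junctions per setting and take the first that cuts eight or nine without bubbles. Percentages do not transfer between rigs, so record power at the objective if you can.

Use a high numerical aperture water objective and aim at the middle of the junction, in the adherens plane, with a point or a line of 1 to 2 micrometres across it. With a pulsed 355 nm laser, start with one to five pulses. With a femtosecond laser near 800 nm, try a single exposure of around 10 to 20 milliseconds.

Image a membrane or cadherin marker, ideally with myosin, every half second or faster. A true cut makes the two vertices spring apart within a second or two, whereas bleaching leaves them still while fluorescence refills the gap. Follow test cuts for five to ten minutes. Some local myosin recruitment during repair is normal, but a persistent bubble, leaking cytoplasm or an actomyosin ring around whole cells means wounding.

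If you jump straight from bleaching to bubbles, suspect focus first. The ablation and imaging planes may be offset, so shoot a thin layer of fluorescent marker ink on a coverslip and adjust until the smallest hole appears in focus and on target. Next, keep depth consistent and avoid pigment or yolk, which absorb unpredictably. If the window remains narrow, shorten the exposure and repeat the ladder. A continuous laser mostly bleaches and heats, so you may need to borrow a pulsed system.

Practise on junctions you expect to be taut, since slack ones barely recoil even when severed, and recheck the threshold each session.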